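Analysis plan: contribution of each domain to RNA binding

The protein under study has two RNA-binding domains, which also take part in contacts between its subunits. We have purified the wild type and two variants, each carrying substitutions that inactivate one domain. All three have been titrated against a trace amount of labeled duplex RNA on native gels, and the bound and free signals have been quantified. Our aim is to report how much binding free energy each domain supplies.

The conventional analysis converts each ratio of dissociation constants directly into an energy, which assumes that all the complexes contain equal numbers of proteins. Yet inactivating a domain can weaken binding while enlarging the complex, apparently through multimerization. Even a lone shifted band may contain several subunits. We will therefore establish composition first.

1. Variants will be rerun together from subnanomolar to micromolar protein, with low and high wild-type concentrations marking its complexes. Slower mutant bands will be flagged.
2. Every variant's complex will be sized by gel filtration at three or more protein concentrations spanning its binding transition. We will immunoblot fractions and run RNA alone and protein alone. A stationary peak will suggest a defined complex, and rising mass will suggest multimers. Light scattering will address ambiguous stoichiometries.
3. Only where stoichiometries match will we calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)].

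Otherwise, we will report apparent Kd values with sizes and cross-check against isolated domains verified to be monomeric. No correction will be applied, because multimers could either tighten apparent binding through avidity or loosen it by sequestering protein.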